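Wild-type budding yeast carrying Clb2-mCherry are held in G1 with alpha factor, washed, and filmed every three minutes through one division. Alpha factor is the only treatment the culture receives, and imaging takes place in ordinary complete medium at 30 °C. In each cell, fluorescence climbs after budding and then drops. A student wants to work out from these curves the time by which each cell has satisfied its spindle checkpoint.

Fluorescence reflects Clb2 synthesis minus destruction, so a sustained drop marks APC/C activation. Activation follows either checkpoint satisfaction or slippage. After a long nocodazole arrest, reattachment is slow and slippage can account for most exits, so Mad2 must be imaged too.

These cells, however, paused only in G1 and built their spindles undisturbed. Attachment then normally finishes before APC/C activates, and the usual reading holds. Subtract background, smooth each curve, and find where its sustained decline starts. That time, measured from release, is the time by which the checkpoint was satisfied.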